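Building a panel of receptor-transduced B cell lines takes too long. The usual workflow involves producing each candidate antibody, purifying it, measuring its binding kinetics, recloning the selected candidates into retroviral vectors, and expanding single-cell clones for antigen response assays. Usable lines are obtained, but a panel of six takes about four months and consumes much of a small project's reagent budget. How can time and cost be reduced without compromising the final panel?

The biggest savings come from replacing single-cell clones with sorted pools and measuring kinetics on unpurified antibody. Together, these should bring a panel down to roughly six to eight weeks.

Express the candidates in 1 to 2 mL transient 293 cultures and harvest after four or five days. Capture the antibodies directly from supernatant on anti-Fc Octet sensors, then screen with one concentration of monomeric antigen, around 100 nM, using mock supernatant as a reference. Use this as a coarse cut to about eight to ten, keeping close calls, since antibodies within severalfold of each other may rank differently as membrane receptors.

Give the secretion and retroviral vectors matching Gibson or Golden Gate junctions so that the same variable region fragments fit both. A single construct carrying light chain, a 2A peptide, membrane heavy chain and an IRES reporter keeps each line to one transduction. Take the whole shortlist forward together, since a couple may express poorly.

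Use a host that lacks its own immunoglobulin chains but retains CD79a and CD79b, and aim for 10 to 30% transduction so that most positive cells carry one copy. After four to seven days, sort at least 50,000 cells per line through the same narrow surface receptor gate, staining with a Fab to avoid crosslinking. Pools expand sooner and average out the integration effects that make individual clones misleading.

To protect quality, confirm matched surface expression and comparable anti-Ig responses. Choose the final six by monomeric antigen titration on the cells and dissociation in excess unlabeled antigen, then repeat the key result with an independent transduction. Freeze early vials, as expression can drift. Purify antibody only for finalists that need it, and clone only if a pool proves unstable.

If you have a dozen candidates or fewer, it is often cheaper to transduce them all and rank them directly on the cytometer, leaving full Octet concentration series for any finalists that need soluble constants. If you expect to build many panels, a host with a recombinase landing pad gives more uniform expression and can repay its setup time.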